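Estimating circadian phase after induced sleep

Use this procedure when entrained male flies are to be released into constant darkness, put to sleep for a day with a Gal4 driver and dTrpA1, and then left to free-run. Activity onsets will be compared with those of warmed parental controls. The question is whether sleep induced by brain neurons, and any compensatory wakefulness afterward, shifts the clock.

1. Include males with and without tsh-Gal80, each with parental controls. This suppresses ventral nerve cord expression. With at least one driver under these conditions, it spares sleep induction yet removes the subsequent sleep drop. Wakefulness that looks compensatory can thus require other cells, and parental controls will not reveal it.
2. Confirm suppression by imaging GFP in brain and cord at identical settings, so that a persisting effect is interpretable.
3. Record a day at 22°C, 24 hours at 29°C and a recovery day at 22°C, then continue for about a week. Fit phase from the later cycles, since transient wakefulness can distort onsets.
4. Compare baseline-corrected sleep between genotypes for activation and recovery separately. Proceed only if induction is comparable. A smaller drop then implicates Gal80-sensitive cells and rules out citing the original drop as brain-driven compensation.
5. Compare each genotype's phase shift relative to its controls, because the sleep result does not tell you what the clock does. Attribute a shift to the spared cells only if it persists with Gal80.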